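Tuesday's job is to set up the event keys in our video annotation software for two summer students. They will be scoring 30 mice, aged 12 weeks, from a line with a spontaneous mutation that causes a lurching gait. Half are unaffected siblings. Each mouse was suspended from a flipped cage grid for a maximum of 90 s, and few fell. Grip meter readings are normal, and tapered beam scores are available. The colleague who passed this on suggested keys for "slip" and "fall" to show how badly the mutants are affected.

A "slip" key worries me, because the students would press it whenever the back legs swing free. Unaffected mice do that while climbing, and strong but ataxic mice rarely do. We could end up with the siblings looking clumsiest.

I will make a key for hindpaws free with forepaws gripping, excluded from errors and provisionally counted in the animal's favour. Separate keys will cover a clearly missed grasp, grip loss straight into a fall, and a forelimb release, whose direction I will leave undecided.

The mutants' deficit is more likely to appear as little standstills, so I need a start and stop key for those. More episodes and more total time will count as worse. A 3 s filter could erase many, so we will try 1 s on masked pilot files and fix the setting there.

The students will stay blind and also log hang time and cutoff completion. I will convert to rates if durations vary.

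These interpretations are only lightly supported. Spearman correlations with beam scores inside each genotype will help me see whether frequent releasers really are steadier.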